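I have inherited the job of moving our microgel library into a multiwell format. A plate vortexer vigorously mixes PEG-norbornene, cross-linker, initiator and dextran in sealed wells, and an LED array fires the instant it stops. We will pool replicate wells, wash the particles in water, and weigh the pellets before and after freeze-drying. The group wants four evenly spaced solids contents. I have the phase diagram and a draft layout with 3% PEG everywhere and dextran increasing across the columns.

I doubt that layout will give me four levels. Extra dextran raises the equilibrium PEG-rich endpoint, but this is still vortexing followed by immediate curing, which seems to trap partly blended phases. Solids should track overall PEG instead.

I will try 2.3, 3.3, 4.3 and 5.3% PEG, keeping every well comfortably two-phase with the dextran-rich phase in excess. After packing pellets identically, I will fit dry fraction = a + b × overall PEG and interpolate, expecting a less than proportional rise. The supporting evidence is narrow, so this mixer needs its own calibration.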